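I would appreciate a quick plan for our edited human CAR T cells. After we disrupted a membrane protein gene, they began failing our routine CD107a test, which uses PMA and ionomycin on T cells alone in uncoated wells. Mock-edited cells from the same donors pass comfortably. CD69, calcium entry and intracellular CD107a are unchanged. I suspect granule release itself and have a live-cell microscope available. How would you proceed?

Follow your suspicion. Track labelled granules to the membrane, measure whether they dock and fuse, and then re-express the gene to confirm rescue.

I would put adhesion tests first if you had measured the shortfall only against tumour cells, since drugs that bypass receptor signalling leave the need for integrin grip in place. Your assay involves no target to grip, and mock-edited cells secrete well, so that explanation does not apply. Experience with drug-induced secretion varies across labs, so recheck the mock response under your imaging conditions.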